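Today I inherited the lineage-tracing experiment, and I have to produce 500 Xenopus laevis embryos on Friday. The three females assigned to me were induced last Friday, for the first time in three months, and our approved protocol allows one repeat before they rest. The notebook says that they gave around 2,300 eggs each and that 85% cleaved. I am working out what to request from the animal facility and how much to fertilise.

Most people would first request extra frogs, expecting depleted ovaries, and still count on 85% cleavage. But I should get about as many eggs as last week. It is their fertilisability that may slip, so I will plan on 0.65 × 0.85, or about 55%. Dividing 500 by 0.55 means inseminating roughly 900 eggs instead of 600, which my three females should easily supply. That drop is less certain than the unchanged yield, especially from such a high starting rate, so I will score cleavage early, top up if necessary and record the actual ratio.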